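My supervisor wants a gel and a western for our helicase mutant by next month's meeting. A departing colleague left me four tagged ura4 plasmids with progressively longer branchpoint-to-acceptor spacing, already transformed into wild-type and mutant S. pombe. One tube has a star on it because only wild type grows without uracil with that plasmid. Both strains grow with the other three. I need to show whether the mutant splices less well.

The starred tube is tempting, but colonies need less product than bands do. That intron might barely splice in wild type, leaving me two blank western lanes. The other three remain candidates, because growth of both strains can conceal a large difference in protein.

I will run all four in both strains by RT–PCR and western, using the most efficient as my detection control. I will feature whichever gives solid wild-type product and a clear mutant drop, probably an intermediate one. The starred plasmid stays in the plate panel, with the full series shown alongside.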